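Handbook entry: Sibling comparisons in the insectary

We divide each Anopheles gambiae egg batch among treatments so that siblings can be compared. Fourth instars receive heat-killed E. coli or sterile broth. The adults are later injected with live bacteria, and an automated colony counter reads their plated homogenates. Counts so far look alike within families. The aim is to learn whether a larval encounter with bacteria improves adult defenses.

Reporting "no larval effect" would mistake a failed stimulus for a general answer. Killed E. coli can leave adults unprotected where live cells would cut loads by more than half.

1. Give one sibling group live laboratory E. coli, about 34,000 colony-forming units each, because the stimulus apparently must outlast metamorphosis.
2. Keep untreated, broth and killed groups, and add undegradable microspheres. Persistence remains unproven, and beads test it without infection.
3. Use tetracycline-sensitive bacteria in larvae, resistant bacteria in adults and tetracycline plates, so the counter sees only the challenge.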